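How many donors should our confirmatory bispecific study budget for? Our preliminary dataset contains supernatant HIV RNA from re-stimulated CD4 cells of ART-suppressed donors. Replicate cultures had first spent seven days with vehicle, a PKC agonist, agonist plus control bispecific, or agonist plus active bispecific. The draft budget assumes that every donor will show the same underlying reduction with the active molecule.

Start with how each reading arises. Let vehicle RNA be V. The agonist multiplies it by a, giving A = aV. Nonspecific CD3 engagement gives C = cA, and targeting gives T = kC.

Thus T/V = ack mixes three effects, whereas T/C isolates k. However, if the agonist has already removed or silenced the targetable cells, k approaches one even for a good bispecific.

If a fraction f of donors is masked and the rest show log reduction d, the pooled mean is (1 − f)d. Sample size scales with variance divided by effect squared, so masking half the donors requires roughly four times as many at equal variance.

Calculate A/V per donor and flag drops beyond replicate variation, fixing the rule before examining T. Use the flagged fraction as a provisional f, estimate d from log(C/T) in unflagged donors, and take the variance from everyone. Budget across several values of f, because evidence that flags predict masking is thin.

Keep V and A for every new donor, exclude nobody, and treat flagged null results as inconclusive.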